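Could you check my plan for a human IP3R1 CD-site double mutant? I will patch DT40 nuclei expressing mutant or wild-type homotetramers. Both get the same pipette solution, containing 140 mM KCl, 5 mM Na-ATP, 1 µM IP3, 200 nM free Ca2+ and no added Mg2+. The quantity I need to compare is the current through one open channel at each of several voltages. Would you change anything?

Your solution is fine for this. I would question 5 mM Na-ATP if you were asking whether the mutation weakens inhibition by high Ca2+. Without added Mg2+, that much ATP can make a CD-site mutant shut down like wild type, and the comparison then belongs at 100 µM ATP.

You are measuring unitary current, though. The hidden defect concerns how much of the time the channel is open at high Ca2+, whereas you need only clear openings in matched solutions. High ATP with submicromolar Ca2+ will supply plenty.

Use the same batches of bath and pipette solution for both genotypes, and record at the same positive and negative voltages. Measure the step from closed to fully open, leaving out events too brief to reach full amplitude through your filter. Plot current against voltage for each patch and fit the slope over the linear range to obtain conductance. Then compare genotypes, counting each patch as one replicate. Go ahead at 5 mM ATP.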